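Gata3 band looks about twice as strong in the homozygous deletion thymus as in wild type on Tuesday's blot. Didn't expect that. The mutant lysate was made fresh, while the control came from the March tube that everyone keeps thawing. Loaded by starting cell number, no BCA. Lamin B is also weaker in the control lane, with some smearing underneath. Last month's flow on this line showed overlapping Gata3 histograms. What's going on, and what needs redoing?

Most likely your control lysate has degraded, making the mutant look high. Weak, smeared Lamin B in a repeatedly thawed tube points that way, and the overlapping flow histograms agree. Unequal loading or nuclear extraction may contribute too. Normalising to Lamin B won't rescue this blot, because proteins degrade at different rates.

Only the western needs redoing:

1. Prepare fresh thymocytes side by side from age-matched wild types and homozygotes, ideally three littermate pairs.
2. Lyse on ice in RIPA with fresh protease inhibitors, and sonicate or add Benzonase to recover nuclear protein. Freeze single-use aliquots at −80°C.
3. Run a BCA and load about 20 µg per lane, with a half-load of one sample to check that you can detect a twofold difference.
4. Include the March lysate in a spare lane. If it is weaker than fresh wild type, you have your explanation and can bin it.
5. Quantify unsaturated bands against a total protein stain.

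If the increase survives, compare thymocyte subsets by flow, since Gata3 varies with stage and a shift in proportions can change the bulk signal. Check also that both antibodies bind outside the deletion. Only then would I test for stabilisation with a cycloheximide chase. For now, treat Gata3 levels as probably unchanged.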